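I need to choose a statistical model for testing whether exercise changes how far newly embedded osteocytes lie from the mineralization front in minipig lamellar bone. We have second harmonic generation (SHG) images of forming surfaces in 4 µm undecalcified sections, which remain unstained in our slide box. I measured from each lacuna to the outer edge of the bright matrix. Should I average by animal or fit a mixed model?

Fix the reference line first. Your bright edge probably includes deep unmineralized osteoid, which can outshine mature bone despite having far fewer fibrils, possibly because mineral attenuates SHG. That shifts your front outward by a variable amount, roughly 8 µm, and could mimic an exercise effect.

Obtain backscattered electron maps of the very same sections, register them using osteocyte lacunae rather than tissue edges, and remeasure to the mineral boundary. Evidence for the brightness pattern is limited, so inspect your overlays in both groups. Then fit a mixed model with animal as a random effect.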